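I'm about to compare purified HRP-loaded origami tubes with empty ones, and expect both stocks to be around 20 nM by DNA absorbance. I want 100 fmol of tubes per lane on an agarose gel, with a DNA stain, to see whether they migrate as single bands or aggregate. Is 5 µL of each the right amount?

Yes. DNA concentration becomes a poor guide when you want to match the catalytic rate of free HRP. Loaded origami can be much weaker or stronger, varying from lab to lab, so that job needs a measured activity ratio. Your stain reports DNA, and the amount per lane depends only on tube number, which absorbance already supplies.

At 20 nM, each microlitre contains 20 fmol. Mix 5 µL of each stock with loading dye and run them in neighbouring lanes.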